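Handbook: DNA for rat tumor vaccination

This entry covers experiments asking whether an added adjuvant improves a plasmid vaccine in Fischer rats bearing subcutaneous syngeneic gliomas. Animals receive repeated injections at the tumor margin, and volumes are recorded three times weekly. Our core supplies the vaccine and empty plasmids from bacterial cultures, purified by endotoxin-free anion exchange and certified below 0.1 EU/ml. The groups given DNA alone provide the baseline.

Extract every plasmid with Triton X-114, whatever its certificate says. Column-purified DNA can retain an immunostimulant invisible to endotoxin testing, so the baseline groups may already be receiving an adjuvant. Its effect is easily mistaken for CpG activity. All reagents must be endotoxin-free.

1. Reserve some empty plasmid as supplied, because step 8 needs it.
2. Saturate the detergent with buffer by mixing it with ten volumes of TE, pH 8.0. After six hours at 4°C and a night at 37°C, collect the lower layer and reject the turbid interface. Complete three cycles and store at 4°C.
3. Dilute DNA in TE to 0.8 mg/ml. Add sodium acetate, pH 5.2, to 0.3 M, which also provides salt for precipitation.
4. Add 0.03 volumes of prepared detergent, vortex, and ice for 15 minutes. Cold lets the detergent disperse throughout the sample.
5. Incubate for ten minutes at 37°C to split the phases. Centrifuge for two minutes at 400 × g at room temperature, since chilling reverses the split.
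6. Take the upper phase, which holds the DNA, into a clean tube. Perform steps 4 to 6 three times altogether to reduce carryover.
7. Recover the DNA with 0.7 volumes of room-temperature isopropanol, pellet it, and wash away salt with cold 70% ethanol. Dissolve in TE for one to two days at 4°C, and dilute in PBS for dosing.
8. Pilot PBS, reserved vector, and extracted vector at matched dose and supercoiled fraction. Compare tumor growth, since endotoxin readings and survival can both miss the difference. The evidence is sparse and comes from mice, so the effect in rats must be measured.
9. Read a delay abolished by extraction as probable contamination, and investigate DNA sensing if it persists. Retain extracted vector as the reference, because clean DNA can still stimulate mildly.
10. If using polyethylenimine, add a group given complexed empty vector, because extraction does not remove carrier effects.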